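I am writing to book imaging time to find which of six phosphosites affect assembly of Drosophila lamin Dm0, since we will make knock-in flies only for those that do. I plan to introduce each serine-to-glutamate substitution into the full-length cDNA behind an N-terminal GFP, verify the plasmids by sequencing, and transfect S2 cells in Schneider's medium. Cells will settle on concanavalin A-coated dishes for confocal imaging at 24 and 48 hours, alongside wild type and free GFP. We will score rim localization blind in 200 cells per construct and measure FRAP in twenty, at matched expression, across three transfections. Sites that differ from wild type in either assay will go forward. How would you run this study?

Since a negative result will eliminate a site, what matters most is whether an assembly-defective lamin could look normal here. Several other worries seem minor. GFP at the N-terminus leaves C-terminal processing intact, and the wild-type fusion controls for the tag. Matching expression limits overexpression artefacts, and concanavalin A spreading affects all constructs alike. Glutamate is an imperfect phosphate mimic, but it is a reasonable choice if your flies will carry the same substitution.

The harder issue is that Dm0 can reach the rim without assembling properly. It is a B-type lamin whose CaaX motif is farnesylated, anchoring it to the inner nuclear membrane once imported. S2 cells also contain an endogenous Dm0 lamina, which can bind and incorporate mutant subunits. A substitution that weakens polymerization could therefore still give a crisp rim.

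FRAP helps, because a completely unassembled, membrane-anchored protein should recover faster than polymerized lamin. However, a partly defective mutant held in a wild-type network may remain nearly immobile over a practical imaging session. Both assays could then miss the same site, even though it would matter in a homozygous knock-in with no normal Dm0. Removing the CaaX motif would eliminate the anchor, but would also disturb wild-type localization and leave the endogenous partner in place. Depleting endogenous Dm0 would leave the anchor.

I would book the imaging as designed and make one addition before discarding any site. Express wild type and the six mutants in bacteria, where there is neither farnesylation nor resident lamin, and compare assembly of the purified proteins by sedimentation across a salt series. Advance sites that differ in either this test or the imaging. I am fairly confident that imaging alone risks false negatives, though I cannot say whether any of your six would be affected.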